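# Hypotonic swelling does not show that membrane tension rose

Neutrophil-like cells in 0.5× isotonic medium roughly double in volume with no detectable lasting rise in tether force. This force, measured by pulling a thin membrane tube from the cell, is the usual readout of apparent membrane tension. It stays flat even in mutants whose tension starts low, yet the treatment brings their excess Rac signalling into line with that of wild-type cells in the same medium. Treating swelling, or a phenotype it rescues, as evidence of higher tension can therefore mislead you.

One untested explanation is that membrane folds open and supply area at almost constant tension. Alternatively, bilayer tension may rise while membrane–cortex adhesion weakens. Tether force reflects both, so the changes could cancel. Flat force therefore neither identifies the cause nor rules out tension sensors.

Either way, measure both tether force and volume before attributing an effect to tension. Pull tethers from the same cells before and 3–15 minutes after adding an equal volume of deionized water containing the medium's supplements, such as 0.2% BSA and 10 nM fMLP. This approach is workable, though it has not been compared with alternatives.

Results differ between labs, so anyone using swelling to raise tension should check their own cells. Measure force throughout your assay window, confirm that those cells swell, and include an isotonic sham and a treatment known to change force. If force rises clearly above sham, use that dilution and timing, controlling for other osmotic effects. If the positive control works and the confidence interval excludes a meaningful rise, try stronger dilutions and remeasure in intact cells. Otherwise, the result is inconclusive, so improve the measurement.

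The effect is established in differentiated HL-60 cells lacking the actin regulator WAVE, at 3–15 minutes in half-strength medium. Practical experience suggests that wild-type cells behave similarly. Small or earlier rises remain possible, and primary neutrophils, other cell types and other dilutions need their own check.

Swelling does raise tension in taut lipid vesicles and in cells that have exhausted their spare membrane, such as red cells close to bursting. Elsewhere, rely on swelling to raise tension only when controlled measurements show a rise in the same cells and conditions.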